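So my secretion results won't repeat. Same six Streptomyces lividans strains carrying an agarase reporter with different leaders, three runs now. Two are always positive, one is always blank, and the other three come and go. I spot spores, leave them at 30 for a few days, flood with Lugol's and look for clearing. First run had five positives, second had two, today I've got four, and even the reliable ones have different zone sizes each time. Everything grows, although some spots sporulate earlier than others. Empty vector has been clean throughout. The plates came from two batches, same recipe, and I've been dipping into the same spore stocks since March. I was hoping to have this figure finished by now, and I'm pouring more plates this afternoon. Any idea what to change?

I'd standardise the inoculum and staining time first. Your three variable strains probably sit near the detection limit, so differences in growth and development tip them either way.

1. Pour one batch this afternoon, a measured 25 ml per 90 mm plate on a level bench, and dry the plates equally, because depth and moisture change zone size. Avoid glucose if you can, since it can repress agarase production.
2. Titre the spores, as repeated thawing may have reduced viability unevenly. Vortex well and spot equal numbers, around 100,000 in 5 µl. Freeze single-use aliquots, regrowing under selection if counts are poor.
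3. Put all six strains and empty vector on each plate, well spaced, in triplicate with positions shuffled.
4. Stain separate sets at exactly 48, 72 and 96 hours. Keep the Lugol's volume and timing fixed, and photograph immediately with a ruler, because the stain fades.
5. Measure from colony edge to zone edge, relative to a reliable positive on that plate.

If the variable three turn positive consistently at later times, they are simply weaker secretors. If they still jump around, test several single colonies of each for plasmid loss or rearrangement.

For the figure, I'd also assay supernatants from three independent cultures by DNS, normalised to dry weight. That gives you a ranking even if the halos stay borderline. Include the always-blank strain, since plates can miss real secretion. If a supernatant is barely active, compare it with the mycelial extract, as a trace of an abundant enzyme could come from lysis.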